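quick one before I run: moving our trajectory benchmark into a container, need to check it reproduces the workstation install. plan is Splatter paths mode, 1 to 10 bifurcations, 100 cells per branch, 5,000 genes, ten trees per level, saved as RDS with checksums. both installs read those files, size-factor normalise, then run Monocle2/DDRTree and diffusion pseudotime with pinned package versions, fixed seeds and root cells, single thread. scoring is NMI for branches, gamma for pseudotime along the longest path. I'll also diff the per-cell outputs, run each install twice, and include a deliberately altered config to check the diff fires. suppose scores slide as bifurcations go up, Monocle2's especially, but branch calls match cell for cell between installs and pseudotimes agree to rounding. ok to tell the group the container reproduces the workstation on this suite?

The claim at stake is that two installs give the same output from the same input, so each worry matters only if it could create false agreement or hide a real difference.

One concern is the simulator. Trajectory methods assume that expression changes smoothly along branches sampled densely enough to be traced. Splatter paths only approximate real differentiation, and with 100 cells per branch, a complex tree may fold over itself in a low-dimensional embedding. DDRTree could then merge branches, which might explain Monocle2's steeper slide. Gamma along the longest path also ignores ordering on side branches. These points would matter when ranking the methods, but both installs face the same data and scoring, and a decline reproduced in both is consistent with a faithful container.

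A more relevant concern is that summary scores can match while the underlying results differ. NMI ignores label identity, and gamma depends only on ranks, so either could conceal a numerical change. The per-cell comparison closes that gap. Reading checksummed RDS files also removes any chance that the installs were given different simulations.

Numerical libraries can differ even when package versions are pinned, and small changes in an eigendecomposition can flip an axis or move a branch point. Fixed roots, fixed seeds and a single thread limit that variation, while the repeat runs show whether either install disagrees with itself. Any consequential difference should appear in the branch calls or pseudotimes, and the harder trees make that test more demanding. Finally, a broken diff or a file compared with itself could mimic perfect agreement, but the altered configuration tests for that.

None of these risks warrants a change, so go ahead as planned. Provided the repeats agree and the altered configuration triggers the diff, the supposed result would justify telling the group, with high confidence, that the container reproduces the workstation on this suite, with identical branch calls and pseudotimes equal to rounding.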